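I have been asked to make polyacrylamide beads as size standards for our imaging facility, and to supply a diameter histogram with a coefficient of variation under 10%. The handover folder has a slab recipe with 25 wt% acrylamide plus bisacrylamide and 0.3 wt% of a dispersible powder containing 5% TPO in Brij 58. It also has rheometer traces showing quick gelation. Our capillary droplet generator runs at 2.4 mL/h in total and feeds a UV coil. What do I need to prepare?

A bead histogram is mostly a record of how the liquid broke up at the nozzle, since curing preserves the droplets it is given. Regular dripping makes a narrow peak, while jetting tends to make a broad spread of smaller beads. The rheometer traces say nothing about either.

That makes me wary of the slab recipe, which would carry nearly 0.3 wt% Brij 58 into the droplets. A third of that can reduce interfacial tension enough to bring on jetting. I want the least powder that will gel, with monomer concentration and time doing the rest.

I will leave the acrylamide at 25 wt%, dilute the powder in tenfold steps from 0.1 wt%, and time gelation at each step. About 0.001 wt% can suffice for equally concentrated N-acryloyl glycine, but I cannot assume that for crosslinked acrylamide, so my screen decides.

For exposure, I will allow 20 minutes or ten gel times, whichever is longer. Twenty minutes at 2.4 mL/h means 0.8 mL of lit tubing. Then I will image 100 beads in oil and check conversion by FTIR. Poor conversion calls for more tubing first, and a spray of small beads calls for less powder or slower flow.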